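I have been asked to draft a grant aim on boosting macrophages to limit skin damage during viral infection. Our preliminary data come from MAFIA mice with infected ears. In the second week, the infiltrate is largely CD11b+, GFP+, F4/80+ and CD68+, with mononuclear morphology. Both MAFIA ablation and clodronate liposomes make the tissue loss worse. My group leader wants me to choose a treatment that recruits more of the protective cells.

I should recommend splitting the infiltrate by Ly6G and Ly6C, before and after depletion, ahead of choosing any treatment. The aim depends on which cells protect the ear, and we do not yet know.

Ly6G+ cells in infected skin can display everything on our list while probably not descending from monocytes. They can become the largest population after the first week and can themselves limit damage. Our depletions do not settle the matter, because either can remove around three quarters or more of local CD11b+ cells. A treatment that recruits monocytes might therefore boost the wrong population.

I will propose the work in this order.

1. I will add Ly6C and the Ly6G antibody 1A8 to our stains. Gr-1 would blur the two antigens.
2. I will gate CD11b+ singlets, drop CD19+, CD90+ and NK1.1+ events, and separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells. GFP, F4/80 and CD68 come afterwards, read against fluorescence-minus-one controls.
3. I will sample on days three, five, eight and twelve. Each time, 100% minus the Ly6G+ percentage will cap the monocyte/macrophage share.
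4. I will check origin in a separate CX3CR1-GFP line, since MAFIA already uses GFP and surface CD115 is unreliable in these digests.
5. I will recount both subsets per ear after clodronate and after MAFIA ablation.
6. I will compare tissue loss in those groups with anti-Ly6G and isotype groups, confirming what each treatment removed.

If anti-Ly6G worsens damage while sparing monocytes, the aim should address the Ly6G+ cells, named by phenotype. If effective Ly6G depletion is harmless, or those cells are rare, the macrophage proposal gains support. The evidence for protection comes from one viral model, so our own ears must decide. Meanwhile, my draft will credit "CD11b+ myeloid cells."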